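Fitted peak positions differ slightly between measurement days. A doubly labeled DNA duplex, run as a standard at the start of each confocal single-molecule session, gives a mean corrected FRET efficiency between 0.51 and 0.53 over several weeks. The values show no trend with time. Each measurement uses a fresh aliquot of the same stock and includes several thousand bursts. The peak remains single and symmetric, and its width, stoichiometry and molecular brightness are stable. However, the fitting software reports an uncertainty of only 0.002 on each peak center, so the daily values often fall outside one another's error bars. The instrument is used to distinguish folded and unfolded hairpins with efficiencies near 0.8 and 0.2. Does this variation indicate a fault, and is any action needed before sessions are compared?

No, this does not indicate a fault, and you can compare the sessions as they are. A standard that stays within 0.01 of 0.52 for weeks, with stable width, stoichiometry and brightness, shows very good reproducibility.

The error bars fail to overlap because the 0.002 describes only how precisely the fit locates that day's peak, which is roughly the peak's standard deviation divided by the square root of the burst count. It leaves out small daily differences in alignment, background, temperature and correction factors. Your entire range of 0.02 is also just one thirtieth of the gap between the hairpin states, so it will not affect their assignment.

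For the comparison itself:

- Quote the standard deviation of the daily duplex values as your between-session reproducibility.
- Keep each session's own correction factors and use the same burst selection criteria throughout. There is no need to rescale the data to make the standard agree.
- Obtain folded fractions the same way each time, for example with a threshold at 0.5, and take their uncertainty from independent repeats.

Keep running the duplex as you do now. Your existing values make a useful control chart, with limits at three standard deviations either side of the mean. Alignment and correction factors would only need another look if a value fell outside those limits or a sustained drift appeared.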